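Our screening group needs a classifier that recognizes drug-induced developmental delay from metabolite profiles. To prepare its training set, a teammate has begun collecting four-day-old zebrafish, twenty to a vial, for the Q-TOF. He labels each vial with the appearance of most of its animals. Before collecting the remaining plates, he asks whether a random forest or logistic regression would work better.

Change the collection before choosing a model. A vial labeled "delayed" can contain many unaffected fish, so either classifier would learn from mixtures. Give each training row one larva and its own delay score, extracting that animal in 500 µL of 80% isopropanol. Mixed material belongs in quality-control injections.

Signal need not suffer, as a sensitive instrument can deliver about as many reliable features from one larva as from ten. Not every laboratory finds this, so test one, two and ten first, checking filtered counts and your important metabolites.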